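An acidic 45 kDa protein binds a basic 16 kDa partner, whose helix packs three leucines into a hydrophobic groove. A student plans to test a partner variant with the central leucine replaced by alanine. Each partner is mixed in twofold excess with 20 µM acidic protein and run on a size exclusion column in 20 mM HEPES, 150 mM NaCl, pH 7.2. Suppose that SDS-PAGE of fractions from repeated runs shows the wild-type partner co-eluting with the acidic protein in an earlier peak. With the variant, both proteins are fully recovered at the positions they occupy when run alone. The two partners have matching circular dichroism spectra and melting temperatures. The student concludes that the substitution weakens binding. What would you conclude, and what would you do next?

The observation is the position at which each protein leaves the column. For the partner to appear in the earlier peak, it must be present and folded, bind at the loading concentration, and remain associated enough to travel with the acidic protein as the sample dilutes. Loss of co-elution could reflect a failure at any of these steps.

The variant might have aggregated or stuck to the resin, a reasonable thought for a basic protein. Full recovery at its usual position excludes that. It might have unfolded, but matching circular dichroism spectra and melting temperatures argue strongly against a general folding defect. A small local change in the helix remains possible, although that would be a mechanism of weakened binding and would leave the claim intact.

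The wild-type result might be coincidental overlap or indiscriminate attraction between opposite charges. Overlap would not create an earlier peak containing both proteins. Charge attraction may contribute to binding, but replacing leucine with alanine leaves the charge unchanged, so it cannot by itself explain the difference between partners in the same buffer.

The remaining possibility is that the variant still binds in the tube but comes apart on the column. This is quite plausible, since size exclusion separates components away from equilibrium and can miss complexes with micromolar affinity. It would undermine a claim that binding is abolished, but the student claims only that it is weakened. In principle, faster association and dissociation could alter the profile at unchanged affinity. However, a tight complex in rapid exchange should still shift the elution at these concentrations, and exact kinetic compensation is an unlikely result of removing a buried hydrophobic contact.

The student's conclusion is therefore sound, and confidence in it is high. The substitution weakens binding under these conditions, consistent with the central leucine packing into the groove, although the data do not say by how much. No further control is needed for that statement. The next step is to report it as worded and proceed with the variant as a binding-impaired partner.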